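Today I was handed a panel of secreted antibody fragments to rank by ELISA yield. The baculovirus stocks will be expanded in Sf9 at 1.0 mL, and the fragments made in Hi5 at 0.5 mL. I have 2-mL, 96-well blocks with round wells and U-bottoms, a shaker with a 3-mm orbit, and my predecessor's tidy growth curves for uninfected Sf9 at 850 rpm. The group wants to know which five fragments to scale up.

Those curves describe the smallest cells I will handle. Hi5 are larger, Sf9 swell after infection, and sinking speed goes with diameter squared. At 850 rpm I could end up ranking how well each culture stayed suspended.

I'll use 1,200 rpm throughout, which gives about twice the orbital acceleration. It is tempting to leave the Sf9 step at the old setting, but infected Sf9 settle too, and uneven stocks would carry through into my ELISA.

That speed rests on one laboratory's experience, so I'll try 1,000, 1,200 and 1,400 rpm with Hi5 and visibly swollen Sf9 at their working volumes. As soon as the shaker stops, I'll look for sediment and sample the upper liquid, then resuspend and sample again. If the count rises, cells were settling. I want no sediment, good viability and a dry seal.

The blocks get breathable seals, 27 °C, about 70% humidity and four days at most. I'll compare titers and yields with flasks before calling any fragment a poor producer.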